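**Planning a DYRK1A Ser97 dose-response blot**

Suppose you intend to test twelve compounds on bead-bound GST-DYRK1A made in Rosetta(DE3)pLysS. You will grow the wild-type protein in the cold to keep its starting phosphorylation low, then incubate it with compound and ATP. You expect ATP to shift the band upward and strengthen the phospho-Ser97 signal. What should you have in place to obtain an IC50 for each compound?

**Fault to expect.** The band will shift, but Ser97 will gain essentially no phosphate, so the shift is no evidence that your assay works. This site is modified during folding. Switching to phosphatase-treated mature kinase also fails.

**Correction.** Change the construct to Y319E, which gains phospho-Ser97 with ATP after cold expression. Y319D also works. Leave Tyr321 alone, because acidic replacements there cause aggregation.

1. Express GST-Y319E with a C-terminal Twin-Strep tag from a cold-shock vector, using 1 mM IPTG for 24 hours at 6 °C.
2. Purify on Strep-Tactin and then glutathione resin, keeping the protein on the beads.
3. Incubate 0.5 pmol in 100 µl of kinase buffer at 37 °C with compound (1% DMSO) for 30 minutes, 0.1 mg/ml BSA for another 30, and 100 µM ATP for two hours.
4. Blot for phospho-Ser97 and total kinase, including vehicle and no-ATP lanes.
5. Fit a four-parameter logistic curve to (compound − no ATP)/(vehicle − no ATP).

**Follow-up.** Report the mutant IC50 values as provisional, and confirm active compounds in cells by adding them before inducing wild type.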